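Dear colleague,

Cells often have a spare way of doing things, and an endpoint won't tell you when they are using it.

Bacteria engineered to read a stop codon as phosphoserine offer one example. Without their normal termination factor, they can slip in an ordinary amino acid whenever phosphoserine insertion fails. Full-length protein accumulates, and the engineered machinery gets credit for work it never did.

Phage infection offers another. Shortening Salmonella's surface sugars can remove a phage's normal attachment site while baring a protein that serves instead. The mutation has worked perfectly, yet the bacteria still die. Both outcomes persist by an uncounted path.

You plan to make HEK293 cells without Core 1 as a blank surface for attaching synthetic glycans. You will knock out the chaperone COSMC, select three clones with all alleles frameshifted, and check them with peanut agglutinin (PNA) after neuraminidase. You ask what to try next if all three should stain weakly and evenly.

You too would be closing one path and watching an endpoint that another could feed. Your staining corresponds to the finished protein or the dead bacteria, although nothing says your edit opens the alternative, as the Salmonella mutation does. Blaming the editing would waste weeks on new COSMC guides, while blaming the lectin could leave native glycan on your blank.

Complete COSMC knockouts can retain what is probably real Core 1, because COSMC2, once written off as a pseudogene, appears to give the synthase C1GALT1 a little help. Knock out COSMC2 in your clones, with guides and genotyping primers that distinguish the two genes. Make a C1GALT1 knockout alongside, and accept the double mutants as blanks only if their staining falls to its level.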